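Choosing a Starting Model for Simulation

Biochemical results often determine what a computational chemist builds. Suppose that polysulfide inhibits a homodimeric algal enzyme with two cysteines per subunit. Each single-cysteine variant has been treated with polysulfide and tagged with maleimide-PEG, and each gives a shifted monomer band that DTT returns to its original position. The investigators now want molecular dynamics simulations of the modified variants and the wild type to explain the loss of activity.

Before building any model, examine polysulfide-treated protein that has never received the tag. Tagging can sever a sulfur bridge between subunits and leave monomers whose PEG comes off with DTT. The existing bands support added sulfur, but a simulation of free persulfides could represent a sample that was actually crosslinked throughout.

Begin with the wild type, both variants and a cysteine-free control, each at 20 µM and pH 8. Treat separate portions for 15 minutes at 30 °C with 1 mM DTT, 5 mM CuCl₂ or 0.5 mm polysulfide solution (0.5 millimoles per liter). From each, take an untagged aliquot, an aliquot given 1–5 mM maleimide-PEG, and an aliquot given the tag and then excess DTT. Resolve them together by non-reducing SDS-PAGE, omitting boiling. In the untagged lane, the crosslinked fraction is D/(D + M), where D and M are the dimer and monomer intensities.

Next, record intact masses with and without iodoacetamide. A sulfur contributes 32 Da and an alkylation 57 Da, making a captured persulfide 89 Da heavier. Search the dimer region as well, since monomer peaks in MALDI do not exclude crosslinking.

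The model follows from the combined evidence. Build a persulfide or longer chain when the protein starts as monomer, takes up removable PEG and cannot bridge internally. Consider an intersubunit sulfur bridge when dimer turns into tagged monomer. Choose a disulfide when dimer resists tagging but separates with DTT. That resistance also explains why the copper control gives no warning of cleavage. A two-cysteine monomer that refuses the tag suggests an internal bridge, with extra sulfur mass and no alkylation indicating a polysulfide link.

Decide separately for every construct, because a cysteine deprived of its partner may react with the neighboring subunit. Any intersubunit bridge should be presented as a hypothesis, since its structure and cleavage mechanism are inferred from qualitative gels of two variants of one repressor.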